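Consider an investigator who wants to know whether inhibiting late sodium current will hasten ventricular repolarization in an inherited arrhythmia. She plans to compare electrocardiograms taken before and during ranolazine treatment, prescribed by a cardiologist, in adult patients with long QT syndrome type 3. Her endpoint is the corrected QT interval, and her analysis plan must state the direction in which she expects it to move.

The conventional prediction of shortening is correct. Ranolazine does prolong action potentials at 30 µM in isolated adult mouse ventricular myocytes, but these subjects are people, whose repolarizing currents differ. Long QT syndrome type 3 involves excess late sodium current, and ranolazine shortens the corrected QT interval in these patients, whatever accounts for its behavior in mice.

The investigator should use the same lead and heart rate correction at each visit, compare each patient with their own baseline, and specify a decrease as the expected outcome.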